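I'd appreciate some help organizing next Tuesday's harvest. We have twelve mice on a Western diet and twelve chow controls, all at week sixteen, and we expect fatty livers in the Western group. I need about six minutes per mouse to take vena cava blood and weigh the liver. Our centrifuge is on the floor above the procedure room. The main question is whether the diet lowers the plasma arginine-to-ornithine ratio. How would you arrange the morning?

Most people would fill an ice bucket with tubes and make one trip upstairs. Your earliest samples would then wait over two hours, which can be enough for arginine to sink below 20 µM and ornithine to exceed 150 µM. Arginase is the likely culprit, and you cannot rely on cold, EDTA or tidy technique to stop it.

Bring a centrifuge downstairs. Alternate the diets, and hand each EDTA tube to a colleague who spins it at once, quick-freezes the plasma and notes the elapsed time. Store it at −80°C and have the analysts precipitate the proteins as soon as it thaws.

Giving every tube the same wait won't protect the comparison, because injured livers release arginase and your Western samples could change faster. Plasma alanine aminotransferase and arginase activity help flag that risk, although normal results don't prove preservation.

Before averaging, look for very low arginine paired with high ornithine. The artifact's frequency and speed remain uncertain, so if you must delay, first split blood from several mice per diet. Accept your longest hold only if its effect is small beside the expected diet difference.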